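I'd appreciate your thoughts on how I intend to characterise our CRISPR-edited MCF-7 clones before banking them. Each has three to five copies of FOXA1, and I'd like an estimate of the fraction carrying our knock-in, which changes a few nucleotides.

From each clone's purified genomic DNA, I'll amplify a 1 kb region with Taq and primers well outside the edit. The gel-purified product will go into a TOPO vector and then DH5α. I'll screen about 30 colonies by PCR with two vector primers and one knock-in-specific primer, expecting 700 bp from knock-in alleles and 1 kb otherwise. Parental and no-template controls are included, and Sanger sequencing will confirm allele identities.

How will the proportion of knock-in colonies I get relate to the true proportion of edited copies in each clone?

The knock-in share of insert-bearing colonies should approximate the true fraction of edited copies, within sampling error.

Biased recovery would require the alleles to amplify or clone differently. Yours share primer sites, have essentially the same length and differ by only a few nucleotides, so any preference should be negligible.

With four copies, one, two or three edited copies would give roughly 7 or 8, 15, and 22 or 23 positives out of 30. The standard error is about 8 or 9 percentage points, which is adequate for characterising clones before banking. It won't separate close fractions, such as one in four from one in three, so report the counts alongside each estimate.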